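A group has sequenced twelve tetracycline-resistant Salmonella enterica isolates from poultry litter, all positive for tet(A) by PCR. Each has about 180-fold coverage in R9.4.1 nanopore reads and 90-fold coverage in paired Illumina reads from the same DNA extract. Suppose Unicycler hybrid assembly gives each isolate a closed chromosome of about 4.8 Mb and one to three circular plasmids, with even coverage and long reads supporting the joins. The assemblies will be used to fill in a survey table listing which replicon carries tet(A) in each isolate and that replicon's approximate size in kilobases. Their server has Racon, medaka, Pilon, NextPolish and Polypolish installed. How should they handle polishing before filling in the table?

The table needs two things from each isolate, the replicon carrying tet(A) and its approximate length. Both depend on assembly structure, and the replicons here are closed, evenly covered and supported by long reads across the joins.

Polishing changes single bases and short indels. In hybrid mode, Unicycler builds its sequence mainly from the Illumina assembly graph and uses long reads to bridge repeats. With 90-fold Illumina coverage, most bases already have short-read accuracy. I would expect perhaps tens of residual errors per genome, or a few hundred at worst, concentrated in repeats. Even a hundred single-base indels all in one direction would shift a length by only 0.1 kb.

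Gene detection has a similar margin. The tet(A) gene is about 1.2 kb long, so several errors would still leave a nucleotide match above 99 percent. An R9.4.1 homopolymer error could create an apparent frameshift, but the table makes no claim about alleles or intact reading frames.

What could change an entry is a misjoin around the transposon carrying the gene. The supported joins and even coverage argue against that, and these polishers would not move a gene between replicons anyway. Small plasmids can be underrepresented in nanopore libraries, but the Illumina graph should retain them, and using the same extract removes the worry of plasmid loss between cultures. Running Racon or medaka could even introduce nanopore errors into sequence that was already more accurate. The short-read polishers might fix a few bases without changing any entry.

They should skip further polishing and fill in the table from the Unicycler assemblies as they stand. They can locate tet(A) with a nucleotide search, record every replicon with an essentially full-length match, and round its length to the nearest kilobase. I am very confident that additional polishing would leave the survey's conclusions unchanged.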